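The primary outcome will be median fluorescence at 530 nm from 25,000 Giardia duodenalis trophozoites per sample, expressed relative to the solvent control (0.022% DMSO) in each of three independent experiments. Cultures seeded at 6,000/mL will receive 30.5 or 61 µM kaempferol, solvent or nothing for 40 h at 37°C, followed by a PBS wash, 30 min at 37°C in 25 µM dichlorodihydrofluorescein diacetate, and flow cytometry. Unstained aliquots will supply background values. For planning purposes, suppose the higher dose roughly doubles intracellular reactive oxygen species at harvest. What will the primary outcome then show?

Each sample's unstained median will be subtracted before normalisation, removing autofluorescence and any signal from retained kaempferol. The remaining fluorescence depends on the probe entering the cells, losing its acetates and being oxidised.

A real increase could be missed if one of those steps failed in Giardia, but there is little reason to expect that. The diacetate crosses membranes passively, trophozoites have esterases and redox-active iron, and oxidation of the probe does not require mitochondria. Loading at 25 µM for 30 min at 37°C is conventional, and the preceding wash removes the cysteine-rich medium that could suppress the signal. All groups share these conditions, and 25,000 events will define each median precisely.

The probe reports general oxidant activity and is not strictly proportional, so the fold change will be read as approximate. At 61 µM kaempferol, median fluorescence should be clearly raised, to roughly twice the solvent control, with untreated cells near 1. The 30.5 µM value will probably be intermediate, although the supposition does not fix it.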